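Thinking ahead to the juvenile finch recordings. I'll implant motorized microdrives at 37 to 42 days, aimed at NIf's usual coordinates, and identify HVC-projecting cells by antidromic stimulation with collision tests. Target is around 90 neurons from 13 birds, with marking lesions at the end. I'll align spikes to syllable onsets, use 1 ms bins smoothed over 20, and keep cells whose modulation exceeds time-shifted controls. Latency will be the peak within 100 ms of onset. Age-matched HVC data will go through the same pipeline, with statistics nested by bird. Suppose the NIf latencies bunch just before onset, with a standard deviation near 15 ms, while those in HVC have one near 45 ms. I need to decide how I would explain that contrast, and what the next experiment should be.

Collision tests identify projection neurons, and shared processing makes the latency spreads comparable. Could I be sampling one narrowly timed patch of NIf? Position would have to explain nearly 90% of the variance to shrink 45 ms to 15, with all 13 implants hitting much the same patch. That is unlikely given ordinary placement scatter in so small a nucleus.

My explanation would be that NIf supplies a syllable-onset signal, while HVC unfolds a sequence across the syllable. To test whether NIf triggers those sequences, I'll briefly inhibit its HVC projection just before onset, versus mid-syllable, while recording HVC. Triggering predicts delayed or failed sequences mainly after pre-onset inhibition.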